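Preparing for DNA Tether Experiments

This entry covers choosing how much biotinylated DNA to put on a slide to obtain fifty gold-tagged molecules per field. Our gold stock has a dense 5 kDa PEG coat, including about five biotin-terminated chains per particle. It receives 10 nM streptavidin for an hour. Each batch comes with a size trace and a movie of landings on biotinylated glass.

1. Remake the gold with 3 kDa background PEG, retaining 5 kDa tethers. Matching lengths bury biotin, slowing association to roughly 10²–10³ M⁻¹s⁻¹, so even hundredfold excess streptavidin can leave most particles empty.
2. Raise streptavidin in tenfold steps until washed particles show a plateau in landing rate, because size does not reveal loading. Match particle concentrations, subtract a blocked control, and stay well below the transport limit, which can mimic saturation.
3. Only then titrate DNA using saturated gold. Otherwise you will crowd the slide to compensate for inactive particles.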